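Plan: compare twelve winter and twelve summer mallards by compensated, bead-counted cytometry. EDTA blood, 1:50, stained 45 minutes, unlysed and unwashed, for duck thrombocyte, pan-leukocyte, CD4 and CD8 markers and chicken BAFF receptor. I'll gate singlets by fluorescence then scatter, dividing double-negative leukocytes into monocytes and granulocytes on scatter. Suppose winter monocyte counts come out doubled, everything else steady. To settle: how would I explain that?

I would read this as a real, selective rise in circulating monocytes in the winter birds, provided it holds across the group and is not driven by one or two individuals. Greater exposure to infection or seasonal changes in monocyte production and trafficking could cause it, but counts cannot distinguish these.

The steady populations are the main support. A bead error, dilution error or haemoconcentration would move every count together. Acute handling stress would more typically raise heterophils and lower lymphocytes.

Since I identify monocytes by exclusion and scatter, could other cells be landing in their gate? Weakly stained lymphocytes or degranulated heterophils would have to do so mainly in winter, and enough to equal the whole summer monocyte count. That should show as a shifted or smeared cluster on plots I will already have, usually with some loss from the source population. With identical handling and nothing else changing, I have little reason to suspect it. I would report the twofold increase with its confidence interval and leave the biological trigger open.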